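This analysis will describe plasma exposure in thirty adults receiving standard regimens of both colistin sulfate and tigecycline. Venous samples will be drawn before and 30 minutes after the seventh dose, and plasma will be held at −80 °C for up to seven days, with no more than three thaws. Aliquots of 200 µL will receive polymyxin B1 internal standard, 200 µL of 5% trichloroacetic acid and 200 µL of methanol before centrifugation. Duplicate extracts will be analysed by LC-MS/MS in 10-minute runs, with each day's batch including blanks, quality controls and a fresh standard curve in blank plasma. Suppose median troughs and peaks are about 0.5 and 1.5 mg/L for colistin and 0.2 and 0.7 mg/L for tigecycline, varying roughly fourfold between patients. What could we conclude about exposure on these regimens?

Degradation deserves consideration because fresh calibrators would not reveal losses in stored samples, and tigecycline oxidises readily. Halving a concentration, however, would require about 20% loss at each of three thaws, or a half-life of a week at −80 °C. Chemistry is very slow at that temperature, and brief thaws add only an hour or two in liquid plasma. Sixty samples in duplicate take 20 hours to inject, but the extracts contain roughly 0.1 M acid, which suppresses tigecycline oxidation and suits colistin. Calibrators and controls also wait in the autosampler and would share or expose drift, including epimerisation. Losses of roughly 10% or less are plausible, which is small beside fourfold variation. Colistin sulfate also supplies no prodrug that could hydrolyse and inflate results.

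Timing is the other consideration. With twelve-hourly dosing, the seventh dose falls at 72 hours, roughly five or more colistin half-lives. Tigecycline's terminal half-life is longer, around 40 hours, but its standard loading dose largely closes the gap. Provided the 30 minutes run from the end of infusion, the second sample is a useful early post-dose level, though below tigecycline's true maximum.

The results can therefore be accepted as total plasma exposure near steady state: typically 0.5–1.5 mg/L for colistin and 0.2–0.7 mg/L for tigecycline, with substantial real differences between patients. Colistin averages roughly 1 mg/L, below the commonly used 2 mg/L target, while tigecycline is broadly as expected. Judging efficacy would additionally require pathogen MICs, protein binding and the infection site.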